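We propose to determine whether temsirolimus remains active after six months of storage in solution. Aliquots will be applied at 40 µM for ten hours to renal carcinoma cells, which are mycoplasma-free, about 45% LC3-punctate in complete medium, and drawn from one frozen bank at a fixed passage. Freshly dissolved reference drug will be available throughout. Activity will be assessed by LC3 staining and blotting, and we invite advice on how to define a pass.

Drift in the cells over six months is the obvious objection, but the single bank and fixed passage deal with it. The harder issue is that the marker is an intermediate, continually made and removed. Its level can move either way when a treatment touches both processes. Uridine uptake assays offer a warning, since a transport blocker meant to reduce background can increase it, perhaps by preventing uridine from leaving the cells.

Here the intermediate is LC3-II, and removal is by lysosomes, which the drug may set working faster. Your baseline suggests brisk turnover already. The customary requirement for an increase could therefore fail every sound aliquot and understate the shelf life.

Please state that active mTOR inhibitor can lower puncta and LC3-II within hours in high-flux cells, and that the reference will determine the expected direction. Derive treated-to-vehicle limits from at least three independent runs, since no universal size of decrease is known. At each test, include vehicle, drug, 40 µM chloroquine and the combination, with viability monitored. Repeat any run in which the reference fails or chloroquine alone accumulates nothing. If the reference clears LC3, define a pass as both readouts falling within its limits, phospho-S6 disappearing without chloroquine, and chloroquine blocking the LC3 decrease.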